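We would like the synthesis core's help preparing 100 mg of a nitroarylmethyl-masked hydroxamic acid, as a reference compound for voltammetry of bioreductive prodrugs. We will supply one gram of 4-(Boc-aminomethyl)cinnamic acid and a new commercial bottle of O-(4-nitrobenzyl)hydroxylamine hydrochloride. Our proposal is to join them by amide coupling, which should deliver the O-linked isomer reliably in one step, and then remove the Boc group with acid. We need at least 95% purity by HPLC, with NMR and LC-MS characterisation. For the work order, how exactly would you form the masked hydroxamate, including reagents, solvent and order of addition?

Can the coupling give the wrong isomer? The benzyl group is already on oxygen, so acylation at nitrogen gives the linkage you want. Could the alkoxyamine add to the double bond? That should be slow at room temperature. Could the product react again as it accumulates? Its NH is fairly acidic and can be acylated, but a slight excess of alkoxyamine and a mild base keep that minor.

Will the mask survive? Nitrobenzyl groups tolerate Boc removal well, and no reductant is present. Might the freed amine attack another molecule? It stays protonated as the salt. I see no reason to change your route, and I think it very likely to work.

For the order, I would dissolve the acid (416 mg, 1.5 mmol) and HOBt hydrate (1.8 mmol) in dry DMF (6 mL) under nitrogen. Cool to 0 °C, add EDC hydrochloride (345 mg, 1.8 mmol), and stir for 20 minutes. Add O-(4-nitrobenzyl)hydroxylamine hydrochloride (368 mg, 1.8 mmol), then DIPEA (0.65 mL, 3.75 mmol) dropwise. Let it warm and stir overnight, following it by LC-MS.

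Dilute with ethyl acetate. Wash with 5% citric acid, saturated sodium bicarbonate, water and brine. Dry, concentrate and purify on silica with ethyl acetate in hexanes.

Stir the intermediate in dichloromethane at 0 °C and add about ten equivalents of 4 M HCl in dioxane. Allow one to two hours at room temperature. Precipitate with ether, filter, wash and dry under vacuum. Run NMR, LC-MS and HPLC, and recrystallise if purity is below 95%.

Is that scale enough? The theoretical yield is about 545 mg of hydrochloride, so even 20% overall meets your request. I would submit this standard EDC/HOBt coupling as written.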